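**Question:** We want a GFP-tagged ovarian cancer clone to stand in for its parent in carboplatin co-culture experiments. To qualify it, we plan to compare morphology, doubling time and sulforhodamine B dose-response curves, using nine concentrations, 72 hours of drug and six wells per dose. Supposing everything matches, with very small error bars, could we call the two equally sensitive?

**Best answer:** Your claim would rest on seeing no difference at a single, conventional moment. Whenever a response is slow, whatever has yet to respond gets counted with whatever never will. In certain mutant mice, for instance, an implantation signal fails on the usual day but works a day later, because the uterus is late in becoming ready.

For you, the awaited response is death. Carboplatin probably leaves sensitive cells arrested for days before they die, and meanwhile their protein stains like that of survivors. A clone that happens to be resistant could therefore pass as equivalent and distort all your co-cultures.

You could say only that no difference was detected after 72 hours. Curves that overlap then can hide resistance exceeding tenfold at 120 hours, although that size is known from just one line. Small error bars cannot tell you that you waited long enough, nor could a shift with another drug. Before adopting the clone, run both durations side by side in three independent experiments. Try 2,500 to 5,000 cells per well in 96-well plates so that untreated cells keep growing, add lower doses, and compare the clone-to-parent IC50 ratio at each time.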